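What leaves your sample along with the contaminants?

Our metabolomics users precipitate serum proteins with solvent and discard the pellet. Unless the serum is acidified first, signals can be weaker and more variable, probably because protein-bound metabolites go down too. The general hazard is a cleanup that selects on a property in which the targets themselves differ.

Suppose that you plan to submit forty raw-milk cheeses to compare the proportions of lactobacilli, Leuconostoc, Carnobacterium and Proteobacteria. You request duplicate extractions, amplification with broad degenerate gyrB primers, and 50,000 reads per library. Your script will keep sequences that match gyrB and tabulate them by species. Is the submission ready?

We would change the script first. Its rejected reads are your pellet, and they may hold much of the signal from particular species. In chilled-meat communities, F64/R353 primers also amplify the paralogue parE, which supplies 60–95% of Leuconostoc and Carnobacterium reads, while Proteobacteria give only gyrB. If your assay behaves similarly, those Firmicutes will read severalfold low and your cheeses will look too rich in Proteobacteria.

Serum must be treated before the cleanup, but your reads can be rescued afterwards, so keep the raw files. Classify a pilot set against gyrB and parE together, and measure each species' parE fraction under your PCR conditions. If parE is absent, keep your script. Otherwise, report each species' combined reads, unhalved, over the sample's combined total, and check the result against a mock community of cheese isolates.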